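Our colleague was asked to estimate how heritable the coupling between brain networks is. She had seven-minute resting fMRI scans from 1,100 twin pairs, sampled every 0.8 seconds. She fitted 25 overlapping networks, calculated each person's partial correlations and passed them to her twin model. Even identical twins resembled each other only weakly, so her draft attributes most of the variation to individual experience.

That conclusion should wait for a refit with stochastic PROFUMO at 100 and 150 modes. Her coarse networks probably squeeze distinct signals into single time courses, creating spurious edges that the twin model counts as individual variation. Larger fits retain the broad networks and add overlapping subcomponents. In cohorts this large, connectivity becomes sparser and much more alike across people, even with brief scans. Before re-estimating heritability, she should count the surviving modes. Classic PROFUMO can leave only about 40, and changing versions does not guarantee more.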